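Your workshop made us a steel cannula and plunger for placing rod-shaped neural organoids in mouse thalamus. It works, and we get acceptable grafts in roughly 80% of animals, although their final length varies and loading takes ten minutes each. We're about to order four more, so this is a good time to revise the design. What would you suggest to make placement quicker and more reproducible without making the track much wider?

I'd keep the cannula diameter and add a fixed plunger with a retracting cannula, plus a loading fixture. Variable length most likely reflects compression during delivery or differences in starting size, and both can usually be reduced without a wider track.

In priority order, I'd specify the following:

1. Clamp the plunger to the stereotaxic arm and put the cannula on a fine, non-rotating slide, so that withdrawal uncovers the organoid in place. Allow travel of the longest organoid plus about 1 mm. If you already deliver this way, add a lock to prevent plunger creep.
2. Add a submerged loading groove that leads through a smooth funnel into the tip. Drawing the organoid in with gentle, screw-controlled suction avoids forceps, and two to three minutes is a sensible target.
3. Fit an adjustable plunger stop with a scale, so that you can match the chamber to each organoid and avoid taking up excess medium.
4. Use a flat, polished plunger with roughly 10 to 20 µm of diametral clearance to limit tissue trapping, and a seal at the hub for suction.
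5. Deburr and polish the bore, and lightly chamfer the outside of the tip. Keep any reinforcement above the skull.
6. Match the hub-to-tip lengths and make everything separable and autoclavable. Flush straight after use, as dried protein makes bores sticky.

Order one prototype first and compare it with the current tool, using about ten organoids each in 0.6% agarose. Record loading time and the ratio of delivered to starting length. Begin with retraction at 0.5 to 1 mm/min and a two-minute pause before removing the plunger.

If that ratio is already consistent, select organoids within about 10% of a set length, and check a few brains on day zero to see whether the variation develops later. If grafts arrive shortened despite a fixed plunger, brain may be entering the open tip during descent and compressing them. You could then try a thin polymer sheath with a sealed, pre-slit end, pulled up to tear open at depth. It adds roughly 0.15 mm to the track diameter, which matters in a mouse, so keep it only if day-zero lengths improve. If loading remains slow, make the cannulas interchangeable tips, so an assistant can load one while you drill.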